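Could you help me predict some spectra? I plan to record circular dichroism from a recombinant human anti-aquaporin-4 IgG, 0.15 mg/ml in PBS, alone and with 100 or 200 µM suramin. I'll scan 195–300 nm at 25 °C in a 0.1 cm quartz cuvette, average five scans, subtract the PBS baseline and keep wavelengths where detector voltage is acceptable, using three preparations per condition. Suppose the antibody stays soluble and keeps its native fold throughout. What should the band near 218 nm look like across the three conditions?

The band should look essentially the same in all three conditions: a broad negative trough near 217–218 nm, typical of the β-sheet immunoglobulin fold, roughly 4–5 millidegrees deep. Wherever detector voltage is acceptable, the traces should overlap within noise.

That band mainly reports backbone conformation, so the same fold at the same dissolved concentration gives the same signal.

Since you are subtracting only PBS, could suramin add a signal of its own? It is achiral, so the free drug has no circular dichroism to subtract. Bound suramin can acquire an induced signal, but your antibody is only about 1 µM, leaving nearly all the drug free. A few bound molecules would be set against roughly 1,300 peptide bonds per IgG. Reshaping the band would take extensive, ordered binding or an unusually strong induced signal, and nothing here suggests either.

Suramin does absorb ultraviolet light strongly, so expect the traces to become noisier and the usable range to shrink as its concentration rises. PBS already makes the region below about 200 nm difficult, and at 200 µM suramin your cutoff could reach the band itself. Your voltage criterion will identify those points, and losing them says nothing about folding. Compare the means of your three preparations over the wavelengths retained in common, where you should see no systematic change in the trough's position or depth.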